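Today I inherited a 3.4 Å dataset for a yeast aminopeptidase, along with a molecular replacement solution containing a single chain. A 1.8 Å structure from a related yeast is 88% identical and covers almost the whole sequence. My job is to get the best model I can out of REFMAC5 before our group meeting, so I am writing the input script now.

My instinct is to include riding hydrogens, since they cost no parameters. At worse than 3 Å, though, REFMAC5 usually returns an R free about half a point higher with them, so I will write MAKE HYDROGEN NO. That may depend on the version, which a paired run can check. The X-ray weight stays automatic. I will do 40 cycles with ProSMART restraints from the related structure, then 20 separate cycles with only jelly-body restraints at sigma 0.01, so the model first borrows good geometry and then relaxes into my data.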